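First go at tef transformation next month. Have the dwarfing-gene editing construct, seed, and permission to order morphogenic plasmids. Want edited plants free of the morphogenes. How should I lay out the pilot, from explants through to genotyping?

I'd use Agrobacterium on seedling leaf bases, with your editing construct in one strain and a Wus2/Bbm helper in another, then recover morphogene-free plants by screening and selfing. Order a helper with a strong promoter on Wus2 itself, because it must make enough protein to stimulate neighbouring cells that received only the editor. Weak cassettes such as Axig1:Wus2, and probably nos:Wus2, may give no plants in a mix. Maize PLTP driving both Wus2 and Bbm suits sorghum embryos, but the best promoter for tef leaves is uncertain, so compare it with a Ubi:Wus2 helper if you can. Ideally, get heat-inducible Cre excision and a fluorescent marker too. Check compatibility with your strain, preferably LBA4404 with a ternary virulence plasmid.

This month, sequence the target in your cultivar. Tef is allotetraploid, so the guides need to hit both homoeologues, and you need primers specific to each. Run a kill curve and a regeneration test too, and start mature-seed callus as a backup explant.

Leaf bases spare you dissecting tef's tiny embryos. Cut the lowest centimetre or two of sterile, two-week-old seedlings into 1 to 3 mm pieces. Compare editor alone with 1:1 and 9:1 editor to helper, using about 50 seedlings per treatment on each of two dates. Include uninfected tissue with and without selection. Start at OD600 0.5 with 200 µM acetosyringone for 20 minutes, then co-cultivate for three days at 21°C in the dark.

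Rest for a week on MS with about 2 mg/L 2,4-D and an antibiotic to clear the bacteria, then select only for the editor, subculturing fortnightly. Once embryogenic callus forms, heat-treat according to the helper's protocol, regenerate without 2,4-D and root on hormone-free medium. Little fluorescence at day four points to poor delivery, while good fluorescence without embryos points to the medium or too little Wus2 expression. If mixing fails, put the excisable morphogenes and editor on one T-DNA, where nos:Wus2 with enhanced Ubi:Bbm is a good choice for leaves.

Allow roughly four months to reach soil, tracking each plant's source explant. Test new leaves for Cas9, Wus2, Bbm and Cre, and sequence both homoeologues. Keep fertile edited plants even if they carry the helper, and screen about 50 T1 seedlings per line for inherited edits without transgenes. Judge height in that generation against wild type, because tissue culture and morphogenes can both mimic dwarfing.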